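Orange threads glowing on a filter tell oceanographers that diatoms carry the symbiont Richelia. In some blooms, though, the threads are inexplicably red, like the host's chloroplasts. Those hosts seem vacant until living cells are gently crushed on glass.

Clinicians seeking scabies can be similarly misled. Trained to spot whole mites and eggs in skin scrapings, they may dismiss severed legs and broken shells as debris. Each count drops whatever departs from the expected appearance.

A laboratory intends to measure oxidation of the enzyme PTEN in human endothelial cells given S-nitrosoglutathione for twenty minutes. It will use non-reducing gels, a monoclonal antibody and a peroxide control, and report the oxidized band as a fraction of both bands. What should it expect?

Again, a single way of recognising something must cover several forms, and unrecognised ones will vanish from the tally. The antibody is the observer here, and peroxide supplies only its familiar orange threads. Oxidation might be understated.

For these cells that is only a suspicion. In rat muscle cells, the related S-nitrosocysteine can make PTEN nearly escape one monoclonal, probably by masking its target. The laboratory should measure the reduced band's decline from untreated levels, relative to total protein, and treat split extracts with vehicle, 20 mM dithiothreitol or 20 mM ascorbate. If the summed signal falls and dithiothreitol brings it back, the fraction is missing oxidized protein. If ascorbate cannot do likewise, a disulfide is the likely form.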